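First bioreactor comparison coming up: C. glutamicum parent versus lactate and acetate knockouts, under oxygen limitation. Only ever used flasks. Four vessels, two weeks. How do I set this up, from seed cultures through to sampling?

I would grow every strain aerobically, then impose the same oxygen limitation at the same biomass, so that growth differences don't confound the comparison. Aim for one practice run and three replicate runs, rotating strains between vessels. Use any spare vessel for a second parent or the urea check below.

1. Spend the first three days running the parent in all four vessels to check that they agree and to find your settings.
2. For each run, take a fresh colony into BHI for 8 hours, then into CGXII with 2% glucose overnight at 30 °C. Inoculate washed cells to OD 1.
3. Use equal volumes, say 1 L, of CGXII with 40 g/L glucose, omitting MOPS but keeping the 5 g/L urea. Add filter-sterilised urea, biotin, trace elements and protocatechuate after autoclaving.
4. Calibrate pH before autoclaving and check it offline afterwards. Calibrate DO after autoclaving with nitrogen and air.
5. Hold 30 °C and pH 7.0 with 4 M KOH or ammonia, logging consumption. Have acid ready, as urea can raise pH early. Start at 0.5 to 1 vvm, with stirring controlling DO at 30%, and use equal, minimal antifoam.
6. At OD 10 to 15, turn off DO control and fix stirring and air, starting around 300 rpm and 0.1 vvm. DO should sit near zero and the parent should make lactate. Keep these settings identical, because a zero reading says little about oxygen supply.
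7. Sample at inoculation, at the switch, every 2 hours for 8 hours and at 24 hours. Discard the line's dead volume, measure OD, and immediately chill, spin, filter and freeze the supernatant. Take dry weights at the switch and end.
8. Measure glucose, lactate, acetate, succinate and pyruvate by HPLC, comparing yields and rates per biomass while glucose remains.

Fermentor recipes often drop urea, but with low oxygen and ammonia control a lactate knockout can grow poorly without it, possibly because it draws less ammonia or needs the CO2 urea releases. To check this in your strain, run the knockout without urea in the spare vessel.

If you mainly care about growth under limitation, use fixed low aeration from inoculation instead. For anaerobic production, switch to nitrogen and add bicarbonate. Analyse the practice samples straight away, while there is still time to change the settings.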